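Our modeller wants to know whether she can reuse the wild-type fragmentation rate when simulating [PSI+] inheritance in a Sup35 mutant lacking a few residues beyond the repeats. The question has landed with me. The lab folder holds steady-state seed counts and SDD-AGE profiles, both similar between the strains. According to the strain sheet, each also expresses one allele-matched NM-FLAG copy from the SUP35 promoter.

The usual move is to read matching smears as matching fragmentation, but that assumes NM-FLAG leaves the aggregates alone. Such a fragment can remove a mutant's size increase, and one copy, the native promoter and a matched allele are no guarantee against it. I could be handing her a rate that holds only when the fragment is there.

So I first need both strains without NM-FLAG, compared by SDD-AGE at equal Sup35 levels. Should we want a tag later, I will use full-length Sup35 and check, on the same gel, that it keeps the direction and rough size of any untagged difference.

The steady-state counts can also miss a defect. If the shift is slight or absent, I will give tracer-free cells 3 mM guanidine hydrochloride for about 12 hours, stop before curing, wash, and count seeds as they recover. With conversion unchanged, slower recovery plus larger aggregates and more soluble Sup35 would call for a lower rate.

Masking is documented for only one deletion in one setting, so I will tell her the parameter is still open.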